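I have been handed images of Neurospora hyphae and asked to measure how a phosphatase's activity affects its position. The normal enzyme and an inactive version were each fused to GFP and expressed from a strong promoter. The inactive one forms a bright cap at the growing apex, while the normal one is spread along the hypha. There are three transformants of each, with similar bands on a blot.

Before I credit the mutation with that cap, I need to see it without this GFP. Many variants stick weakly to themselves. If only the inactive enzyme gets concentrated at the apex, only that fusion would be trapped, and the normal one would look like a clean control. The blot cannot show apical concentration, and every transformant carries the same tag.

I will look up our variant, then rebuild both enzymes with an unrelated monomer such as mCherry, leaving promoter, linker and fusion end alone. The red wild type must still function. With all four at similar expression, I will trace intensity along each hypha and calculate (apex − background)/(shank − background) from mean intensities. A value near one means no cap.

If the mutant exceeds wild type in both colors, beyond the scatter among transformants, I can pursue mechanism. A green-only cap is probably an artifact, although red tags can mislead too, so I would settle that with a small epitope. How often this happens is unknown. For now, my notes will say only that the GFP fusion accumulates.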